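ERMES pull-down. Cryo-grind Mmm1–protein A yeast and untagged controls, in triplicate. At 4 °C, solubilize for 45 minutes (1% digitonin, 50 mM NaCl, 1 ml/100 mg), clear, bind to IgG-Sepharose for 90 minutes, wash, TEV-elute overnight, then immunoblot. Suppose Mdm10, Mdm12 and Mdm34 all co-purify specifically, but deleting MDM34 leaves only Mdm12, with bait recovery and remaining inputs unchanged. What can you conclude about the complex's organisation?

Your blots report which proteins stay attached to Mmm1, directly or indirectly, through solubilization and washing. Proteins sticking to the resin would also appear in the untagged eluates, so that background is already covered.

Incompletely dissolved membrane could carry neighbours along without their belonging to one complex. To explain your result, though, it would have to survive digitonin and clearing and account for most of the Mdm10 signal. That is unlikely with this generous detergent volume, and blotting for an abundant outer membrane protein such as porin would reveal it.

Deleting MDM34 also disturbs mitochondria, so Mdm10 could disappear through degradation or a generally poorer purification. Your unchanged inputs and bait recovery argue against both, and retained Mdm12 shows that the bait still binds a partner. A weak remaining Mdm10 contact could be lost during washing, which limits the conclusion to stable association without undermining it. If Mdm10 bound Mmm1 or Mdm12 stably on its own, it should still have been recovered.

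You can conclude that Mmm1 associates with all three proteins, that Mmm1 and Mdm12 form a subcomplex needing neither Mdm34 nor stably bound Mdm10, and that Mdm34 is required to attach Mdm10 stably to it. The simplest arrangement is Mmm1–Mdm12–Mdm34–Mdm10. These data alone do not establish direct contacts or stoichiometry, or show whether Mdm34 attaches through Mdm12 or Mmm1. Repeating the pull-down without MDM12 would test that order, which predicts loss of both Mdm34 and Mdm10.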